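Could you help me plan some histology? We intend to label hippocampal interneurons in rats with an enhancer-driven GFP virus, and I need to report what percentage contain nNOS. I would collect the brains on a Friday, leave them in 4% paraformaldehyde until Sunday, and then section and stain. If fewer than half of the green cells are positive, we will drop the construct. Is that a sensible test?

Change the fixation first, because that weekend could cost you a good construct. In long-range inhibitory neurons of mouse hippocampus, two days in 4% paraformaldehyde leaves only about a third of labeled somata nNOS-positive, whereas brief 1% fixation gives about three quarters. Your cutoff falls between those values. The size of the gain in rats is unproven, but the lighter fix is where to begin.

1. Drop-fix in 1% paraformaldehyde for less than 24 hours, moving collection to a day that allows this.
2. Stain 50 µm sections. Rabbit anti-nNOS (Cayman 160870, 1:1000) works under these conditions in mice, so try it first.
3. Count positive somata, then examine the dendrites of negative cells. In mice, some stain only there. Accept only signal inside the GFP outline.
4. Check background in your rat tissue with a no-primary control and, if available, nNOS-knockout sections, since added signal is not necessarily specific.

Decide on the construct from the lightly fixed brains, with dendritic staining reported alongside the somatic count.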